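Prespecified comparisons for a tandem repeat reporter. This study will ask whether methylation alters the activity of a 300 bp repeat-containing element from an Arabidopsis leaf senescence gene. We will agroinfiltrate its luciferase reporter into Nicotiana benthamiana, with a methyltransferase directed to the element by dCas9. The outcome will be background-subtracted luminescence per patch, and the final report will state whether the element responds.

Every methyltransferase comparison will be paired with targeted demethylation by dCas9-TET1cd. In these leaves, a reporter showing no noticeable methyltransferase response can dim markedly under demethylation, so a flat result alone cannot establish independence. Because this is known for one methylation-activated element, we will treat our reporter's initial methylation as unknown.

UBQ1-driven dCas9-TET1cd and one guide will share a construct with the element, 35S minimal promoter and luciferase. Three guides, at the center and both ends, will be infiltrated and analyzed separately, since guide choice can determine detection.

After luciferin spraying and imaging, we will calculate each guide's within-leaf log ratio of active to catalytically dead TET1cd, using plants as replicates and adjusting for three comparisons. A scrambled guide, dCas9 alone and the methylation-independent LAP1 element will establish specificity. Ambiguous outcomes will prompt bisulfite sequencing of scrambled-guide and targeted methyltransferase samples, excluding Agrobacterium plasmid DNA.

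We will classify the element as methylation-activated if any guide gives reproducible, specific, catalysis-dependent dimming, even when the methyltransferase leaves luminescence unchanged.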